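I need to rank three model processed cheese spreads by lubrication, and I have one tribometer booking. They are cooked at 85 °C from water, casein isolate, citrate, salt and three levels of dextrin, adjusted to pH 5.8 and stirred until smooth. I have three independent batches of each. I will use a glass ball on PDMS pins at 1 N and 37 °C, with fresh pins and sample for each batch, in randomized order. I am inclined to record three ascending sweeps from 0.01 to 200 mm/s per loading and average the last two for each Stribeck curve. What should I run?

My ranking depends on the second and third sweeps still measuring the spread I loaded. The first will mix lubrication with the squeezing out of excess sample and the laying down of a casein film on the PDMS, so leaving it out of the average makes sense. The later curves will describe a sheared spread on conditioned surfaces, which is a fair basis for comparison when every sample has the same history.

Could the run to 200 mm/s clear the contact and leave the later sweeps starved? That is possible with a stiff gel, but these are smooth spreads that should soften at 37 °C and be drawn back in by the ball. With no fat in the recipe, there is also no oil to separate and take over the contact. Drying seems a modest risk over three sweeps with a normal fill. Either problem should show as friction climbing from the second sweep to the third, which I will already have recorded.

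Dextrin will probably change viscosity, so the curves may shift along the speed axis or cross. That would complicate a claim about mechanism, but I only want to know which spread gives less friction, and viscosity is a legitimate part of that. Fresh pins remove protein carryover and accumulated wear, while random order keeps instrument drift from lining up with dextrin level. Three batches may not separate close neighbors, though extra sweeps would do nothing to reduce variation between cooks.

I am fairly confident in the plan and will run it as it stands: nine loadings in random order at 1 N and 37 °C, each with fresh pins and three ascending sweeps, averaging the last two. Each batch gives one curve, and I will rank the spreads at matched speeds, by speed range if the curves cross.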